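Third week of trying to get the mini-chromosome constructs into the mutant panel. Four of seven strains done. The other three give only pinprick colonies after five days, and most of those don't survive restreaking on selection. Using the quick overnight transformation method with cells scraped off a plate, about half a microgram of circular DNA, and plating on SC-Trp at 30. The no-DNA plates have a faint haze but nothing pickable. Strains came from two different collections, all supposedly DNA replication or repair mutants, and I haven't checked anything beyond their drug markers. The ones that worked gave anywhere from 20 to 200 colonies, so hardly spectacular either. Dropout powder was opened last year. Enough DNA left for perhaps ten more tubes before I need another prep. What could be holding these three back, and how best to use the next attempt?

My best bet is that these three take up the DNA but can't maintain it. Pinpricks that fail on restreaking look like abortive transformants, and minichromosome loss is a classic replication mutant phenotype. In order, I'd consider:

- The constructs replicate or segregate poorly in these backgrounds. If a standard CEN TRP1 plasmid such as pRS314 gives healthy colonies, a stronger or additional origin may rescue mine. If both fail, an integrating TRP1 fragment will separate maintenance from uptake, provided the strain can recombine.
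- The alleles are temperature sensitive, and 30°C is already too warm. I'll look up the full genotypes and move growth and selection to 23 to 25°C.
- The quick method is too inefficient for sick strains. Even 20 to 200 colonies is low, so log phase cells should help, although that alone wouldn't explain the failed restreaks.

The powder is probably fine, since four strains worked, and the haze is ordinary residual growth.

Before spending DNA, I'll spot the three on YPD and on my dropout medium plus tryptophan at 23, 30 and 37°C. That will reveal temperature sensitivity or an unexpected nutritional requirement.

Then I'll use four tubes, one for each problem strain and one for a strain that worked, with pRS314 and no-DNA controls alongside. I'll grow cultures in YPAD at 25°C to an OD600 of 0.6 to 0.8 and use about 10⁸ cells per tube with lithium acetate, fresh PEG, boiled carrier and 0.5 µg of DNA. After 30 minutes at room temperature, I'll limit the 42°C shock to 10 minutes, allow two hours of recovery in YPD, wash, and split each tube between plates at 25 and 30°C for a week.

If only pRS314 works in a strain that is pif1-m2, I'll check my constructs for a telomere seed. A circle carrying one can fail in that mutant, possibly because Pif1 acts on telomeric DNA. The cause is uncertain, so I'd test the same backbone without the seed before changing origins.

If transformation still fails, I can introduce the construct by crossing, or cover the mutation with a URA3 plasmid carrying the wild-type gene and remove it on 5-FOA. Losing the construct only after removing the cover would itself be a useful result.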